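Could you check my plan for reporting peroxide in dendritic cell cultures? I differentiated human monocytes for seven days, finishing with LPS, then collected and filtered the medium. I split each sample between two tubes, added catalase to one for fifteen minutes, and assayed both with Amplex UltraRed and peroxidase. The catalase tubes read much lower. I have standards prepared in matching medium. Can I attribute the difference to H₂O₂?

Yes, you can. Catalase becomes harder to interpret when living cells spend days with it, because they can adapt and show more intracellular oxidant signal even as medium peroxide drops. Your enzyme went into filtered medium after harvest, so no cells were there to respond.

Subtract each catalase tube's fluorescence from its partner's, divide by the slope of your standard curve, and correct for dilution. Confirm that readings lie in the linear range and that catalase removes a known peroxide spike. Report the result as the H₂O₂ concentration in the collected medium.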